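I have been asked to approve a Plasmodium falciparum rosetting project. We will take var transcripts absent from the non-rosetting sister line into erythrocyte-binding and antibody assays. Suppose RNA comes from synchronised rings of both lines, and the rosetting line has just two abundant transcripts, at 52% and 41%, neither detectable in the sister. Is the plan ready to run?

A stage mismatch could distort the comparison, but both samples are synchronised rings.

I pause over "absent", because an absolute requirement can eliminate an unusual true case before anyone examines it. In rosetting work, the real adhesin can be weakly transcribed in the control and get discarded. The exclusive variant that remains may stain nearly every mature infected cell while merely riding along, apparently on the same surface.

For that to happen, the rule must reject an abundant candidate. Ours rejects neither. Both pass, so the plan already sends every abundant variant for functional testing.

I will approve it unchanged. We will make the two NTS-DBLα proteins, measure erythrocyte binding at 100 µg/ml, and test their antibodies for staining and for disruption at 0.1–100 µg/ml. Agreement among those assays will identify the adhesin.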